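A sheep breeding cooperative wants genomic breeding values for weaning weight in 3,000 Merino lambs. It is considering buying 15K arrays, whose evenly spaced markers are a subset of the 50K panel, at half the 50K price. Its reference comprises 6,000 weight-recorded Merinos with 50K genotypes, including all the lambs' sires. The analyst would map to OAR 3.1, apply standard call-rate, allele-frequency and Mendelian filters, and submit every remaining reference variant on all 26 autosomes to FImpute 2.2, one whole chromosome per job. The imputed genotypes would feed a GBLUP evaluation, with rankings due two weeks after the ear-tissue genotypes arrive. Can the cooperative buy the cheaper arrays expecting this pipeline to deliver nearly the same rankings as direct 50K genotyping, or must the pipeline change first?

My first hesitation is that the reputation of cheap arrays rests heavily on dairy cattle, where small effective populations share long haplotypes. Merinos are much more diverse, and their linkage disequilibrium decays faster, so I can't simply carry that confidence over. But taking the genome as roughly 2.6 Gb, 15,000 markers give one about every 170 kb, which is dense relative to the segments inherited from recent ancestors. Every sire is genotyped, so paternal haplotypes should be tracked well. The maternal side relies more on population matching, and 6,000 Merinos from the cooperative's own reference should cover it well. Dams from an unrepresented bloodline would weaken that, but nothing here suggests them.

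Next I wonder about submitting every variant on a whole chromosome. Memory and run time can force splitting with sequence data, where a chromosome carries millions of variants. Here, every variant means at most about 50,000 across the genome, with perhaps 5,000 to 6,000 on the largest chromosome, in 9,000 animals. That is the scale FImpute was designed for. I would expect hours of computing at most, comfortably inside two weeks, and whole chromosomes preserve the long haplotypes it exploits.

Could the map or the panels cause trouble? OAR 3.1 is an older assembly, and a few misplaced markers may impute poorly, but it is adequate at this density. The 15K markers are nested within the 50K, so overlap is assured by design, and the Mendelian filters should expose wrong sires or gross allele coding mismatches.

What matters in the end is the ranking. GBLUP aggregates information across the genome, so scattered imputation errors change relationships only slightly, and the reference animals keep their directly measured genotypes. I would expect a correlation with direct 50K breeding values above about 0.95, with some swaps among closely ranked lambs. I am confident enough to recommend buying the 15K arrays and running the pipeline unchanged.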